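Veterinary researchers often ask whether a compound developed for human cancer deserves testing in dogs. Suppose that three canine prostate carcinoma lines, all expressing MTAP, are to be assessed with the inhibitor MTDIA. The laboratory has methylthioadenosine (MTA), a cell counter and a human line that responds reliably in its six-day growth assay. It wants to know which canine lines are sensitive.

Most people would reuse the six-day protocol and discard whatever failed to respond beside the human control. However, that duration suits a fast responder. In slower cells, which may initially compensate by increasing MTAP, the IC50 can drop a thousandfold and become nanomolar by day 12.

Allow at least 12 days from the outset. Prepare a broad dilution series beginning near 1 nM, plus inhibitor-free controls, with 0, 10 and 20 µM MTA. The supplement matters because the cells' own MTA escapes into the medium. Feed with fresh medium, drug and MTA every two days. Count viable cells at four-day intervals and transfer the remainder to larger vessels. The absolute IC50 is the dose at which the treated count, adjusted for discarded cells, is half that of the matching control. Quote it with its day and MTA level.

The timing comes from a few human lines, so establish it for canine cells by continuing until the IC50 settles. Reject only lines that remain flat for the entire course.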